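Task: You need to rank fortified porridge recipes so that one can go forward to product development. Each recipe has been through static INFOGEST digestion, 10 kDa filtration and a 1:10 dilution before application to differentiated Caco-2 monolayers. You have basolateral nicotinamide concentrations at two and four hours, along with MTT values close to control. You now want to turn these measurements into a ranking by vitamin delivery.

Likely problem: The ranking may reflect how much each sample loosened the monolayer. Filtrates from a 10 kDa membrane can cut transepithelial electrical resistance (TEER) sharply at this dilution without affecting MTT. The recipe that causes the most leakage could therefore come first. Without evidence that the barrier held, repeat the exposure before ranking.

Remedy: Replace the membrane with a 3 kDa one, which usually protects the barrier at 1:10. Prepare fresh digests, including one of water, and handle them all alike. Following the intestinal phase, spin at 4,500 × g for 10 minutes at 4°C, then ultrafilter the supernatant at 4,000 × g for 60 minutes at 4°C. Follow with a 0.22 µm filter and freeze at −80°C. For dosing, dilute 1:10 in serum-free, phenol red-free DMEM and add to washed cells. If that medium masks the vitamin, choose a simpler buffer and confirm barrier integrity in it.

Verification: Experience elsewhere is mixed and the supporting data are few, so test every recipe at both times on your own cells. Take TEER readings just before and just after exposure. Divide the treated after/before ratio by the same ratio for medium-only inserts, which accounts for washing, and multiply by 100. This value and viability must each be at least 80% of control.

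If a sample fails: Residual digestive components are the likely cause when the water digest fails too. Otherwise, look to the porridge. Increase the dilution in both cases. Do not assume that 1:5 is safe for one recipe because another tolerates it, and validate very fatty or polyphenol-rich recipes separately.

Completing the ranking: Measure nicotinamide on both sides of the ultrafiltration step, since unequal losses could reorder the recipes. Then compare the amounts transported per serving-equivalent of porridge, using a dilution and time at which all recipes pass.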